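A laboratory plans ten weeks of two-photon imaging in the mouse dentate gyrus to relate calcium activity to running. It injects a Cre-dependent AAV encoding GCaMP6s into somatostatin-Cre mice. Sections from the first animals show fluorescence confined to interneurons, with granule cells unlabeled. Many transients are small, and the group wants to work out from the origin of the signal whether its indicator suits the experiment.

Keep GCaMP6s and proceed with ordinary dose and cell-health checks. The choice follows from how the signal arises. Spikes admit calcium, the indicator binds it, and fluorescence rises. For a given noise level, a larger response per spike makes small events easier to detect, favoring a sensitive sensor.

That reasoning fails when strong expression of a slow indicator in granule cells raises their excitability and causes seizures weeks later. Here only interneurons express it, so that cause is absent. Extract each cell's ΔF/F, calculated as (F − F0)/F0 with baseline F0, and relate it to running as usual.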